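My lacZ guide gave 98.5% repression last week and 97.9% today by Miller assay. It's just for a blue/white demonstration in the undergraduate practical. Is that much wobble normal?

Yes, that's normal. You're comparing 1.5% with 2.1% residual activity, and at such low signal, small differences in the blank, timing or culture density easily account for that.

Either should give a clear contrast for the practical. X-gal is sensitive enough that repressed colonies can turn pale blue with time, so try a plate beside the non-targeting control on the same schedule the students will use.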